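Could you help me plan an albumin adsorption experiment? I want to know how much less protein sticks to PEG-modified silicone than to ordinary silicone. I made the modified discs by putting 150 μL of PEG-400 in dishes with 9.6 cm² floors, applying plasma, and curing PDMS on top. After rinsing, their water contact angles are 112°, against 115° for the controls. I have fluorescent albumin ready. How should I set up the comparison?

Remake the discs first, because those angles suggest you would be comparing bare silicone with itself. Your PEG stood about 160 μm deep. Beyond roughly 50 μm the plasma skin fails to transfer, probably for lack of floor support.

Weigh plasma-activated dishes, flood each with 1 g of PEG, and drain them inverted at about 35° under vacuum, starting with an hour. Aim for 21–33 mg remaining, equivalent to 20–30 μm. Repeat the plasma and casting, and confirm wetting at several spots. Only then compare background-corrected fluorescence after identical albumin incubations and rinses.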